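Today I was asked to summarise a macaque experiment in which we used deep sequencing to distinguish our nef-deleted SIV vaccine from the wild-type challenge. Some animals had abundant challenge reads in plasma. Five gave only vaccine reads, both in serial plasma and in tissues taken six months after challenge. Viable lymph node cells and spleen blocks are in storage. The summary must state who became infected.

The tempting move is to equate no challenge reads with no infection. Yet sequencing, like PCR, can miss virus suppressed months earlier. I will test node T cells against Nef peptides the vaccine cannot encode, and stain spleen for wild-type Nef. Animals with only these traces, if reproducible, get listed as probable controlled or cleared infections, separately from viraemic and wholly negative animals. Support for these markers is limited, so I will check their background in unchallenged vaccinees. Even complete negatives will not prove sterilising protection.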